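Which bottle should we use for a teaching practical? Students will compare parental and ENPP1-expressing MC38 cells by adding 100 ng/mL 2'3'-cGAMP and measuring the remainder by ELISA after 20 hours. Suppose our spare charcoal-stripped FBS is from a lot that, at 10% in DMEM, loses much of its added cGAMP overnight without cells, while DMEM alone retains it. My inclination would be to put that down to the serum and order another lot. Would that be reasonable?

Yes. Blaming serum is a mistake when it is only an assumption. With Gibco 12676029 stripped FBS, for example, cGAMP can last overnight on ENPP1-negative MC38 cells, and people who plan around its disappearance risk underdiluting their samples. In the case you describe, though, loss occurs without cells and only when serum is present. Treat that lot as active, whether or not it has been stripped.

Using it would give your students falling concentrations in the parental wells too, obscuring the contribution from cellular ENPP1. Adding an ENPP1 inhibitor to rescue the medium would block the enzyme they are meant to observe.

Ask for a sample of another lot. Prepare replicate cell-free wells with and without 10% serum, add 100 ng/mL cGAMP and no inhibitor, and compare time zero with 20 hours at 37 °C. Look for neither set to fall by more than the differences among replicates. Keep the spare bottle for other work, and order a lot that passes.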